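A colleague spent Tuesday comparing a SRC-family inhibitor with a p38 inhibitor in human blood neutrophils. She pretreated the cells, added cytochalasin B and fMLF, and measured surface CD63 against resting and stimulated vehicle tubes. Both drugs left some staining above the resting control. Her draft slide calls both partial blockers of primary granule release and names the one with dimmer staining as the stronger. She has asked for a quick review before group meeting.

Measure myeloperoxidase in the supernatants before ranking these drugs. CD63 also rides on other vesicles, so around half can persist when cargo release has stopped, depending on the pathway blocked. Evidence is limited, so compare both readouts here.

Give each drug its own unstimulated tube, because kinase disruption can lower resting CD63. Subtract each resting value from its stimulated partner, then calculate percent inhibition as 100 × (1 − drug difference / vehicle difference). Confirm viability, and rank on myeloperoxidase across at least three independent experiments.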